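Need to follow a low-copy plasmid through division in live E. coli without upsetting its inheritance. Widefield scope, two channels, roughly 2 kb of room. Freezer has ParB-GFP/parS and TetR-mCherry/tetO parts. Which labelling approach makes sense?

I'd use ParB-GFP/parS, provided it doesn't cross-react with your plasmid's own partition system. The site needs only a few hundred base pairs, leaving your red channel free for a nucleoid marker.

Put parS away from replication and partition genes, since ParB spreading can silence them. Use a fusion lacking the ParA-interacting N terminus, ideally with monomeric GFP, at the lowest expression giving foci. Start with frames every 2 to 3 minutes on agarose pads.

If the systems cross-react, use TetR-mCherry with about 24 to 48 tetO repeats, as space allows. Bound arrays can stall replication, so titrate in anhydrotetracycline to loosen binding.

Either way, compare loss with the unlabelled plasmid over about 50 unselected generations. Fewer, brighter foci as expression rises suggest artificial clustering.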